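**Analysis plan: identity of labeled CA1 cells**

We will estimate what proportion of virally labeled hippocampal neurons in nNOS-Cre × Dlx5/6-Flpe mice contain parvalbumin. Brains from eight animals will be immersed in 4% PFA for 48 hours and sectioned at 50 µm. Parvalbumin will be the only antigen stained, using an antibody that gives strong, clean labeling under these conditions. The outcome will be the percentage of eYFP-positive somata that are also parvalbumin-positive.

Fixation will follow the standard protocol. Two days in 4% PFA is a problem when these long-range inhibitory neurons are stained for nNOS, because it roughly halves somatic detection relative to less than a day in 1%. In this study, the nNOS gene serves only to drive Cre, and its protein is never measured. Our one antibody already performs well in conventionally fixed tissue, so there is no reason to change. We will retain 4% PFA, divide double-positive somata by all eYFP-positive somata in each mouse, and report the mean and confidence interval across animals.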